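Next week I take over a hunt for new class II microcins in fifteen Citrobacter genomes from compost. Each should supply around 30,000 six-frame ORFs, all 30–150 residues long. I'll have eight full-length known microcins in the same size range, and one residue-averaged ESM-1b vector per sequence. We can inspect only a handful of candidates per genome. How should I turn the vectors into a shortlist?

People tend to worry about the model truncating its input, but 150 residues is far below its limit.

The real decision is how to define "near" when very few places are available and there are many contenders. Each definition preserves some information and drops the rest. If what it drops helps tell family from background, unrelated entries can take those places, and the more entries there are, the more chances they get.

By habit I'd choose cosine, which drops vector length. With this model and family, it can miss a true member whichever query is used. The lost length probably accounts for that, although it hasn't been tested. I could end up dismissing genomes that contain just what we want.

So I'll store the vectors unscaled and use Manhattan distance, summing the absolute differences across coordinates and sorting from smallest to largest. Euclidean is a fair substitute, but normalizing first would turn its ranking back into cosine's.

Published experience elsewhere is mixed, so my first run will be a check. Against one entire genome, my known microcins should find each other within the top five, with self-matches removed. Another metric earns a place only by doing at least as well. After that I'll plot each query's fifty smallest distances, and shortlist ORFs that come first or second for several queries with a clear gap behind them.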